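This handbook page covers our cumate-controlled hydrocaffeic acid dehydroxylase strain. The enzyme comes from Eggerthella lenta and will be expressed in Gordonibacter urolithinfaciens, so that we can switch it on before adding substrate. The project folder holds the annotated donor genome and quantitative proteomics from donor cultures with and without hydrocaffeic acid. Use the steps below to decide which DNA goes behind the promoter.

Proteins induced alongside an Eggerthella dehydroxylase can be essential even when their annotations look unrelated.

1. Map the induced proteins onto the genome and take their entire cluster, including genes that proteomics missed. Subunits and recognizable chaperones alone may give inactive enzyme.
2. Keep this cluster's own accessory genes, because host or borrowed versions may not substitute.
3. Confirm that they are all transcribed with cumate, since a new promoter cannot replace missing partners.
4. Compare product formation with the natively regulated cluster by LC–MS/MS, because detecting protein does not prove activity.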